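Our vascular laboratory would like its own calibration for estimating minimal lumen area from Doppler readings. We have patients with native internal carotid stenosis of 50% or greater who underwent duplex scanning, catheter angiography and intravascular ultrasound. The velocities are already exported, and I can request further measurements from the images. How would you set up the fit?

The usual first move is to plot velocity against area. That curve would underestimate the lumen of long lesions, because at equal area they generate higher velocities, starting at around 7 mm. Make length divided by area your predictor.

Request total lesion length, L, from the diastolic angiographic projection that shows the greatest extent. Intravascular probes slide with the heartbeat, so use them only for area, A. Avoid calculating a circular area from angiographic diameter, which can roughly halve it. Remove cases with heavy calcium, near-occlusion or contralateral narrowing of 50% or greater.

Reserve some patients, then fit velocity = b × L/A + c on the rest. For orientation, b and c are about 0.31 and 2.02 for peak systole, and 0.12 and 0.63 for end diastole, using mm, mm² and m/s. Invert with A = b × L/(velocity − c), only well above c.

Support from other centres is uneven. Retest the 7 mm threshold, and adopt the calibration only if it beats velocity alone in the reserved patients without length-related errors.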